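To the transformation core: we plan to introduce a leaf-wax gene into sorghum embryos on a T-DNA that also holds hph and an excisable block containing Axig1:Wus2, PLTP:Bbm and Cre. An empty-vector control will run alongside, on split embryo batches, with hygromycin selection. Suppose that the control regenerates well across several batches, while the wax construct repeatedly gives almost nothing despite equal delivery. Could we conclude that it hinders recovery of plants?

Reply: Variable embryo quality would be most people's objection, but splitting each batch answers it.

Your design does use a weak promoter to drive a regeneration signal, which can matter when that signal must reach other cells. When morphogenes come in a separate culture, Axig1:Wus2 can give no trait-bearing plants, probably because too little WUS reaches the trait-only neighbours. That arrangement needs a strong promoter such as PLTP.

Your genes, however, travel on one T-DNA. The cell that receives the wax gene makes its own WUS, and Axig1 is adequate for that, as a thriving control would confirm.

So yes, you could conclude that the wax insert hinders recovery, although you wouldn't yet know how. Keep Axig1:Wus2 in both constructs, excise the morphogenes as usual, and compare independent events per embryo within each batch.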